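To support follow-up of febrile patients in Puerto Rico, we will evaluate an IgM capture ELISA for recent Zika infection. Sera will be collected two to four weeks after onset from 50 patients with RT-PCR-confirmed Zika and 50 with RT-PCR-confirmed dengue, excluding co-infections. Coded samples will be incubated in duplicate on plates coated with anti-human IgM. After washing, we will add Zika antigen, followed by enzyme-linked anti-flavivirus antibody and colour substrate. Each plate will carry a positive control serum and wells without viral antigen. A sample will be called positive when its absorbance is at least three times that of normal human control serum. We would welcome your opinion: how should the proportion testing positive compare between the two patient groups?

Expect nearly all the Zika patients to test positive, but also a substantial fraction of the dengue patients. The Zika group will probably have the higher proportion, although the gap is likely to be too narrow for reliable diagnosis.

The plate captures IgM of any specificity, and at two to four weeks most patients in both groups will have plenty of antiviral IgM. Zika and dengue envelope proteins share epitopes, so some IgM raised against dengue will bind the Zika antigen, which the anti-flavivirus conjugate will then detect. Even partial cross-reactivity can exceed three times the low absorbance of normal serum. Antigen-free wells cannot expose this because the binding is antigen-dependent, and excluding co-infections does not prevent it. The exact false-positive rate will depend on the antigen preparation and the patients' infection histories.

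As designed, a positive result indicates recent flavivirus infection. To distinguish the viruses, test every serum against Zika and dengue antigens in parallel, use your confirmed groups to set a Zika-to-dengue signal ratio, and validate that cutoff on independent sera.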